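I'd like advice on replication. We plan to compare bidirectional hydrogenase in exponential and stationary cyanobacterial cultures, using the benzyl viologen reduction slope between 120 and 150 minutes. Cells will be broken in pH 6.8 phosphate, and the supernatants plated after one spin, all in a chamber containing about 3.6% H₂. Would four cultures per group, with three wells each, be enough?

Before counting wells, consider that you're measuring one component while it's still mixed with all the others. Neighbours that suppress a measurement do so in every replicate, so averaging can't remove the bias. Seawater analysts face this when one class of surfactant conceals another from a dye, however often they repeat the reading.

Your supernatant probably carries small inhibitors or residual oxygen, and such extracts stall at about 30 minutes. By your window, both groups could have slopes near zero, suggesting with excellent precision that growth phase makes no difference.

The chamber may not keep the enzyme active that long without two further steps. Desalt each supernatant on a 5 mL column equilibrated with 25 mL of anoxic buffer, then adjust to 0.5 mg/mL protein with 2.5 mM fresh reduced glutathione. Expect somewhat over half the maximal rate to remain in your window, and report the steepest 30 minutes as well. Pilot four cultures per group prepared this way, and set the final number from their scatter.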